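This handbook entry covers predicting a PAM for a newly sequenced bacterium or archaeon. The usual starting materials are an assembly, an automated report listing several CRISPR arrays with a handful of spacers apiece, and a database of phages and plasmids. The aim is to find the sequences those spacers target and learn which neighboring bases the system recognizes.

Check the boundaries before searching. In short arrays, software can assign part of the repeat to every spacer, which makes real targets fail mismatch filters and can bury the PAM inside the apparent protospacer.

1. Group arrays by repeat family and orient them from transcripts or a characterized relative, because predicted directions can be wrong.

2. **Align distinct spacers at each end in turn and score the commonest base's frequency per column.** A run of nearly invariant terminal columns suggests repeat sequence. One conserved base could be chance or acquisition bias.

3. **Return that run to the neighboring repeat**, lengthening the outermost copy equally. Internal repeats should then agree. Change nothing if ends vary and repeats are complete.

4. Inspect gaps between nearby arrays, since degenerate repeats can conceal further spacers.

5. Search outside CRISPR arrays and filter on full-length alignments, because partial ones hide mismatches.

6. Plot nonredundant ten-base flanks from the spacer-matching strand. Require several independent spacers and an interference assay before accepting the motif, as a logo is only a prediction.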